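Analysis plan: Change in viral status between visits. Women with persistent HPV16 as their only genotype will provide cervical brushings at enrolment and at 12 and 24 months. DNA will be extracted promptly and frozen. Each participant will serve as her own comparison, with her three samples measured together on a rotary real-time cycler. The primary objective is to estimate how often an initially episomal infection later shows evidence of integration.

Status will be determined across the entire E1–L1 region at every visit. Following E2 alone would be inadequate even with paired samples, because a new break outside that amplicon leaves its ratio unchanged.

Five type-specific probe assays, 1–2 kb long and minimally separated, will cover E1, E2, E4/E5, L2 and L1. These and a length-matched E6/E7 reference will be run individually, with prolonged extension, separate calibration curves and verified efficiencies. Degraded extracts will be excluded.

Each visit's score will be the least of the five ratios to E6/E7, since averaging would weaken an isolated loss. Scores exceeding 0.9 will denote presumed episomal infection, 0.1–0.9 mixed status, and less than 0.1 integration. The upper limit will be reduced before analysis if replicate intact controls fall below it. An event will be a move from presumed episomal to either other category.

Load will equal twice E6/E7 divided by a single-copy human gene, and negatives beyond approximately 40 copies per cell will be flagged. A subset will undergo junction sequencing, as deleted episomes and full-length tandem integrants can be misclassified.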